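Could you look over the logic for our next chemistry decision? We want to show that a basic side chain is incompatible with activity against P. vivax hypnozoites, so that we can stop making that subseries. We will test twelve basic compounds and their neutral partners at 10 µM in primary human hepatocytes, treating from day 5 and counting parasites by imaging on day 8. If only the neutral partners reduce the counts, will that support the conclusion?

Parasite counts alone will not support it. In this assay they often rebound at doses that damage hepatocytes. If your side chain adds toxicity, active compounds could look inactive, and you would abandon the subseries for the wrong reason.

Count host nuclei in every well and compare them with vehicle. Wherever either partner loses about 20% or more, leave that pair unresolved, regardless of the parasite result. Titrate both partners in duplicate over twelve threefold steps starting at 50 µM, and find the concentration that removes 20% of nuclei. Plot everything, but omit points with both toxicity and rebound from the sigmoid fit.

Then compare the partners at doses without nuclei loss, accepting partial inhibition if it reproduces. This also tests your neutral hits, since toxicity can lower parasite counts as well.

The retest is a precaution and may revive few compounds, but your conclusion depends on it. Drop the subseries if the basic compounds remain inactive in intact hepatocytes at doses where their neutral partners work.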